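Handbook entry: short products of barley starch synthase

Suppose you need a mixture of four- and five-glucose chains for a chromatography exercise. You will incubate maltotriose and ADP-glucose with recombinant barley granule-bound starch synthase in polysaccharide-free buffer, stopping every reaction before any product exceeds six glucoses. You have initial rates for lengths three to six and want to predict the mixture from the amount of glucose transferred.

Use the ordinary distributive calculation, in which the enzyme releases the chain after every addition. This enzyme departs from that pattern when chains grow longer, accumulating seven-glucose products and forming a long tail beyond them. Your reactions end within the range that looks distributive, so the usual calculation applies.

1. Divide each initial rate by the maltotriose rate to obtain k(n), the relative rate at length n. Expect values near one, since activity hardly varies across these lengths.
2. Starting from maltotriose alone, integrate dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c is concentration. Each length is made from the one below it and consumed to make the one above.
3. Track glucose transferred as the sum of (n−3)c(n). This lets you match the calculation to a reaction without knowing the absolute enzyme activity.
4. Choose the amount of transfer that gives a useful mixture within your planned range, and read off its composition.
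5. Stop the reaction there by heating at 95°C for two minutes, which prevents further growth, and use the mixture for the exercise.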